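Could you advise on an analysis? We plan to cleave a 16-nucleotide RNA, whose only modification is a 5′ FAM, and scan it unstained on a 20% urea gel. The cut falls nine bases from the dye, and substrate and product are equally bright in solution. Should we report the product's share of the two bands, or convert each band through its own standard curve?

Your plan carries a ratio from one setting into another, which can make the second seem more like the first than it is. Sequencing yields from a culture-adapted bird virus, for instance, overpredict those from field isolates, possibly because its titer is higher.

For that to hurt you, the gel must change one species' brightness relative to the other's. This can happen with FAM–BHQ1 probes: the quencher loses most of its effect during the run, probably by chemical modification, and corrections taken from solution then badly underestimate cleavage.

Your RNA has no quenching group to lose. Both bands carry the same dye beside the same bases, so take the simple share. Subtract local background from product (P) and substrate (S), and report P/(P + S).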